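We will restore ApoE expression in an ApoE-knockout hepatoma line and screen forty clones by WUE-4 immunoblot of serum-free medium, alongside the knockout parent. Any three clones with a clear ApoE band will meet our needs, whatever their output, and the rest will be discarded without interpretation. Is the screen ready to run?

Review: Detection depends on one antibody site, and a modified target can look scarcer than it is. WUE-4 does under-detect sialylated ApoE, possibly because its site is obscured, and hepatoma medium may well contain that form. This would matter if the applicants were ranking clones or declaring faint ones to be non-secretors.

However, they will act only on positives. Under-detection can weaken a real band but cannot create one, so every accepted clone will still have ApoE in its medium. Neuraminidase digests, needed for comparing amounts, would not change that verdict. Run the blot as proposed, and keep three clones with clear bands near 34 kDa that are absent from the parent.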